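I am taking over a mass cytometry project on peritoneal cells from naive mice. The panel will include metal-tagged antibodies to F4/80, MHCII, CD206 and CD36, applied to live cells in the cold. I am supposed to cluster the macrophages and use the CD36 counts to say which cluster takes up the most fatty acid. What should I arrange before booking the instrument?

A metal tag still reports surface CD36, so I would inherit the error seen with fluorescent antibodies. MHCII+CD206+ macrophages show less CD36 than F4/80-high residents even though they take up more BODIPY C16 ex vivo. I therefore need a fluorescence cytometer too. I will reserve live cells from every mouse, incubate them with this labelled fatty acid for 20 minutes at 37 °C, wash them cold, and stain for the same subsets. After subtracting each subset's no-dye signal, I will compare them within animals and annotate the matching clusters with that measured uptake.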